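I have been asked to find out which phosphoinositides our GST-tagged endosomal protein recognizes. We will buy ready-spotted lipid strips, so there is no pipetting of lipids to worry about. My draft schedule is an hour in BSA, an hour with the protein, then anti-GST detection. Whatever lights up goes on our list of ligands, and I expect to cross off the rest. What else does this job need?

I shouldn't cross anything off that way. On hand-spotted PVDF, blocking first can weaken or erase spots, while 1.5 hours with blocker and protein together gives clearer, more repeatable ones, perhaps partly through the extra time. For bought strips, putting them dry into fresh 3% BSA containing the protein is my best bet, but it needs checking. I'll run replicates both ways with controls, equal protein incubation times and one exposure, keeping pre-blocking only if it gives at least as much signal or combining lights up my negative controls. New hits will go to liposome sedimentation.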